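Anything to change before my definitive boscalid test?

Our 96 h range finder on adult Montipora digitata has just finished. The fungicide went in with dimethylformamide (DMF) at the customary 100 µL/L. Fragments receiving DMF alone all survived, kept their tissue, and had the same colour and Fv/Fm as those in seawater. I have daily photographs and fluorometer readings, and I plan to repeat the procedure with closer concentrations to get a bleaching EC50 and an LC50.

Best answer: I would change the dosing, because those controls could be stressed and still give exactly those readings. DMF can make this species push out its mesenterial filaments, the digestive threads, at a few tens of µL/L. Survival, tissue, colour and Fv/Fm may reveal nothing even at fifteen times your dose.

Stir excess boscalid into seawater in a glass bottle for at least 48 h at test temperature. After an hour or more of settling, draw off the middle 80% with a glass pipette, avoiding particles. This is your highest possible treatment, and seawater dilutions supply the rest. Renew at 48 h and analyse new and old water. Report mean measured concentrations if they fall outside 80–120% of nominal.

If you cannot avoid DMF, hold it at about 6 µL/L or less, equal across treatments. Score filament ejection and deep polyp retraction in both controls under a stereomicroscope. An excess in the solvent control means you should cut the DMF and flag possible confounding. Do check, since the evidence comes from one clone and establishes no safe dose.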